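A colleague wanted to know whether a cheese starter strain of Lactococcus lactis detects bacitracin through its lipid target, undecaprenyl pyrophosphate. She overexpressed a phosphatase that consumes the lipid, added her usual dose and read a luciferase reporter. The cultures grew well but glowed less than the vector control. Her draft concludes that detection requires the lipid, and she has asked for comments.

The result is inconclusive. Excess phosphatase can halve output nonspecifically, even in fully viable cells. She should also delete the main phosphatase, since target buildup may give a cleaner answer. She should then run full subinhibitory dose series, compare raw plateaus, scale each curve to its own range and fit the half-maximal dose (EC50). The deciding evidence is an EC50 shift for bacitracin that is missing for drugs activating the same sensor through other targets. Similar dimming across drugs, with overlapping scaled curves, indicates a general effect. Laboratories report mixed outcomes, so she should verify any shift in her starter by complementation.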